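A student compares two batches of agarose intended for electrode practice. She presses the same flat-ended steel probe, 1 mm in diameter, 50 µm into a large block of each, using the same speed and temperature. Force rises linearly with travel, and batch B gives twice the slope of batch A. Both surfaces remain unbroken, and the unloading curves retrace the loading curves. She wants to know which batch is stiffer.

Question 1. When would a steeper slope be a poor guide to stiffness?

It can mislead after puncture. Sharp, thin tips tend to run straight cracks at roughly constant force, whereas blunt tips can produce conical cracks and compress the gel, raising the slope by a factor of tens or more. Friction on the buried shaft can add considerable force too. That pattern varies between labs, so anyone interpreting penetration should check it by imaging cracks and measuring withdrawal force.

Question 2. Does that concern apply to her flat probe?

It does not, because she never punctured either block. There is no crack and no buried shaft, and the matching unloading curves indicate elastic deformation. She needs neither dye nor lubricant.

Question 3. What should she conclude?

She can compare slopes in the ordinary way. For a flat circular punch of radius a, the slope is k = 2aE/(1 − ν²), where E is Young's modulus and ν is Poisson's ratio. With the same punch and similar ν, batch B is about twice as stiff.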